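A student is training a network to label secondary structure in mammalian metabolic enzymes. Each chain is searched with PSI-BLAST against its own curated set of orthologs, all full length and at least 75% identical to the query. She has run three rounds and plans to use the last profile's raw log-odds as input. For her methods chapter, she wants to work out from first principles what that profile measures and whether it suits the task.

Start with one alignment column. After sequence weighting and pseudocounts, amino acid a has estimated frequency q(a). Its score is proportional to log[q(a)/b(a)], where b(a) is the background frequency.

Now divide the aligned sequences into near and distant relatives, with frequencies n(a) and d(a). If distant relatives carry a fraction w of the weight, then, leaving pseudocounts aside,

q(a) = (1 − w)n(a) + wd(a).

Near relatives mostly share the query's local structure, whereas distant ones may have a shorter helix or a rearranged loop. The column departs from the near relatives' pattern by w[d(a) − n(a)].

In a broad database such as UniRef90, w tends to grow with each round. That is probably why a third profile can predict secondary structure a point or two less accurately than the first two placed side by side. Evidence for that advantage is mixed, so anyone searching such a database should compare both inputs on validation chains.

Here, however, every available sequence is a full-length ortholog with at least 75% identity. The first round should find them all, and iteration has no distant relatives to recruit. Thus w stays at zero, q(a) stays close to n(a), and stacking would supply nearly the same numbers twice. She can proceed as planned.

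1. Keep the three-round searches, accepting earlier convergence. Use `-out_ascii_pssm` with `-save_pssm_after_last_round` so that the file reflects the final hits.
2. Confirm that the hit limit accommodates each ortholog set.
3. Join the 20 log-odds columns to each residue's one-hot encoding. Leaving them raw preserves differences between strong scores that a sigmoid would compress.
4. Train with several seeds and tune on validation chains.
5. Evaluate once on chains below 25% identity to all training and validation chains.

Her final profile measures substitution preferences among close relatives, and it is a suitable summary of these alignments.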